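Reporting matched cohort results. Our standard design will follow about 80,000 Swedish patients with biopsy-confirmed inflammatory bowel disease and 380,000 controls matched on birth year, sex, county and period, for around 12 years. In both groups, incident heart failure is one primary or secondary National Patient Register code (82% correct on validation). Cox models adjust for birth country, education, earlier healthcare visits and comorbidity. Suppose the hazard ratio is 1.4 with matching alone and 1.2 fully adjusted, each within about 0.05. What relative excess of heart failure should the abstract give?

The abstract should report an approximately 20% higher rate of heart failure in patients with inflammatory bowel disease (adjusted hazard ratio 1.2, interval roughly 1.15 to 1.25).

The fully adjusted estimate is the one to lead with because matching alone leaves differences in background, comorbidity and prior healthcare use. The fall from 1.4 to 1.2 indicates that these account for about half of the initial excess. The matched figure belongs in the results table.

An outcome code that is correct 82% of the time might seem too imprecise for so modest an association, but the same definition applies to both groups. If false diagnoses occur in proportion to true ones, the ratio is unchanged. If they occur at an equal rate in both groups, they dilute it slightly, and the true value would be roughly 1.24. Adjusting for earlier visits also limits differences in the opportunity to be coded. The coding error therefore leaves the headline intact: inflammatory bowel disease is associated with about a 20% relative excess of incident heart failure.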